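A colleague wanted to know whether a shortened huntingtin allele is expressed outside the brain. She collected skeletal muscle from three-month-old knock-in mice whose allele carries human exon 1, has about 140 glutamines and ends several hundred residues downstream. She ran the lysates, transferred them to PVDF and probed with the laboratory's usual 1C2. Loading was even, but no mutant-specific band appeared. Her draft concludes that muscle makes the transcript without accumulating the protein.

Exon 1-sized mutant huntingtin at endogenous levels can be invisible to 1C2 on a blot, despite its long glutamine tract. It may also be the only detectable product of a considerably longer allele. Because PVDF can lose the fragment as well, her conclusion is premature.

She should repeat the experiment with mEM48 and nitrocellulose, first confirming that the epitope following the proline-rich region is intact. Tissue should be sonicated in RIPA with protease inhibitors and loaded uncleared on a Tris-glycine gradient. Transferring the stacking region will let mEM48 reveal any aggregates alongside soluble protein. A suitable starting dilution is 1:50.

The place to look is near 50 kDa, or near 100 kDa if she substitutes Tris-acetate. An exon 1 transgenic sample of similar repeat length will fix the position. Wild-type muscle is essential because mouse IgG heavy chain also appears at 50 kDa.

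Findings vary across laboratories and may not extend to muscle. She should compare old and new conditions directly, including brain from the same animals.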